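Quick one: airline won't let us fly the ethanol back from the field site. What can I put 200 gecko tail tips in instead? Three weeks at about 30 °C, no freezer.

Use salt-saturated DMSO/EDTA buffer (DESS), which is nonflammable and keeps tissue DNA well for months without a freezer.

1. Make 500 ml before you go. Mix 250 ml of 0.5 M EDTA at pH 8 with 100 ml of DMSO, top up with water, and stir in NaCl until some stays undissolved, allowing roughly 100 to 125 g.

2. Put 1 to 1.5 ml in each 2 ml screw-cap tube with an O-ring, and pack spares. Salt crystals are normal.

3. Add up to about 5 mm of tail, slit or halved so the buffer gets past the scales. Keep the tissue submerged and the tubes shaded, and wear gloves, since DMSO crosses skin.

4. Fly them double-bagged with absorbent in checked luggage, with the safety data sheets and permits, and get the airline's agreement beforehand.

5. At home, refrigerate or freeze them, and rinse the tissue in water or TE before extraction.

If the airline refuses all liquids, dry each tip in an airtight tube with plenty of indicating silica gel, replacing it if the colour changes. Silica is also the easy way to fly tips that are already in ethanol, once you've drained and blotted them.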